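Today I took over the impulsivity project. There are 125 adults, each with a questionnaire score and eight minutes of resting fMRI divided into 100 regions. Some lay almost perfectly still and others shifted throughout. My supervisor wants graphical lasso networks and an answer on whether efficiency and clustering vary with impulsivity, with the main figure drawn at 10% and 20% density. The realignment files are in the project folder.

Those two densities worry me. Graphical lasso metrics depend on head motion from about 5% to 25%, settling down only in denser networks, and impulsive people may well be my restless ones.

I'll start by regressing out drift, white matter, cerebrospinal fluid and 24 motion terms, meaning the six realignment estimates, their one-frame lags and the squares of all twelve. That won't finish the job, even if I censor bad frames.

The important decision is how to handle the global signal. Could I just make it series 101? Partial correlations condition on everything else, so it sounds sufficient. But I should expect the same motion relationships afterward, whether I average voxels or regions. Perhaps the penalty suppresses that node's edges, though the reason isn't settled. If I try it, I'll look at whether it gets any edges and whether the regional edges change.

What does reduce the dependence is taking the signal out beforehand. For each person and region I'll fit x = a + b·g + e, with g the global series, and hand only e to the estimator. I also need a branch that skips this, because global regression can distort the differences between people that I'm after.

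In both branches I'll adjust individual penalties to hit common densities from about 2% to 50%. Equal edge counts make the graphs comparable, but motion can still influence which edges get picked.

Next I'll correlate every metric with mean framewise displacement at every density. To compare branches, I'll resample people, use the same draw for both, and form an interval for the difference in correlations. The evidence behind this choice is thin, so I want to see it hold here.

Last comes metric ~ impulsivity + mean displacement + mean connectivity, using each person's average pairwise correlation for connectivity. Adjusting finished metrics works better than adjusting edges, and I expect no clear gain from doing both. I'll tell my supervisor that adjustment could remove real impulsivity effects, and that leftover motion associations may be partly neural.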